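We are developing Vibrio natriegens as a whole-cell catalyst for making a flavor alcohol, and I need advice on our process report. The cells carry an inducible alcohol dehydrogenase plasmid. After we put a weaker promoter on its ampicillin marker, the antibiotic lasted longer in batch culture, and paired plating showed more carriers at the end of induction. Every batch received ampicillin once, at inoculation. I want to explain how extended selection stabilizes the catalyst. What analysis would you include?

First find out whether the improvement needs ampicillin at all. Your promoter change reduces marker synthesis as well as drug destruction. In induced E. coli, weaker marker translation can improve retention just as much without antibiotic, probably by lowering burden. Whether that extends to your organism and a promoter change is uncertain, so test it.

Culture the old and new strains in both plain and ampicillin medium, each with induced and uninduced flasks. Sample from induction through overnight, frequently at first, because this fast grower could overrun both cultures with plasmid-free cells early.

Choose selective plates that stop your host yet recover all carriers, and calculate:

Retention = selective colonies / plain colonies.

Gain = new retention − old retention.

An undiminished gain in plain medium means the benefit is independent of selection, with burden the probable cause. A reduced or absent gain supports a role for the drug. Also measure how long ampicillin exceeds this host's minimum inhibitory concentration. Until then, list drug persistence and retention as separate observations.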